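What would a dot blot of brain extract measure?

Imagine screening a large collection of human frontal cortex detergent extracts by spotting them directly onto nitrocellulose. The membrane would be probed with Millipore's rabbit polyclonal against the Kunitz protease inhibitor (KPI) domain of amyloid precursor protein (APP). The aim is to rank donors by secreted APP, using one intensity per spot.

A spot's intensity adds together everything the antibody binds, with no separation by size. After background subtraction, write it as

D = C + F + X,

where C is signal from cleaved KPI-containing APP, F is from full-length KPI-containing APP and X is from anything else.

On western blots of these extracts, this antibody detects an unidentified band near 100 kDa besides the 120 kDa band that aligns with cleaved APP. Whether that protein also binds in an unseparated spot is unsettled. If it does, it contributes to X, and no single intensity lets you subtract it.

Separating the terms requires a gel. Western blot one or two extracts with anti-KPI and with IBL's cleavage-specific sAPPα and sAPPβ antibodies, probing the rabbit anti-sAPPβ lanes separately. KPI signal matching either antibody's upper band estimates C + F, because cleaved and full-length forms run close together. Even with X removed, anti-KPI therefore cannot establish secretion.

If an unmatched band appears, rank donors by western blot, report the aligned band as pooled APP-KPI and list the other separately.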